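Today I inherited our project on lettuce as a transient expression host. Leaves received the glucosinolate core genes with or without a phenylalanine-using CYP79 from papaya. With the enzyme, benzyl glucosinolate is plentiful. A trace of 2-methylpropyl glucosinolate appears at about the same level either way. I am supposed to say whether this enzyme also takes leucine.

I cannot rule leucine out from matching traces. A busy CYP79 can eliminate host background, leaving a peak that is all its own, which subtraction would erase. The few indications of this come from Nicotiana benthamiana, so I will check lettuce by adding a CYP79A2 treatment, which uses phenylalanine, at matched doses. I will report all three treatments unsubtracted. If CYP79A2 is comparably active and removes the trace, I will test papaya enzyme microsomes for oxime formation from leucine alone. My leaf profile holds only for these core genes.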